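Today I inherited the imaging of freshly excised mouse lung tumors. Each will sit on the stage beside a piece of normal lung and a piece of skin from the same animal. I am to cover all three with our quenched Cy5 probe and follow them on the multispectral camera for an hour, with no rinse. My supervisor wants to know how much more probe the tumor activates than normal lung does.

Since nothing gets rinsed, unreacted probe will be in every image, and it is not fully dark. Treating all Cy5 light as product would inflate normal lung and shrink the difference I am after. Could I just subtract time zero? Only if that glow stayed constant, but liquid will run off the pieces and probe will be consumed.

Its spectral shape may let me separate it. I will image everything untreated first, for autofluorescence and stage references. The skin, captured as soon as probe lands, gives me the intact spectrum. Tumor reacts too quickly for that, but at its peak it gives me the activated spectrum. Both need their own tissue's autofluorescence subtracted, and the settings must never change.

Then I fit each cube to those four fixed spectra by nonnegative least squares. For each piece I report only summed activated signal, above its untreated value, per treated area.

This shift is not known to be general. I want to see normalized spectra separated beyond replicate noise, little activation on skin, and suppression by an inhibitor. Should the two shapes prove inseparable, I will settle for a single dye spectrum with baseline subtraction, keeping the inhibitor control.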